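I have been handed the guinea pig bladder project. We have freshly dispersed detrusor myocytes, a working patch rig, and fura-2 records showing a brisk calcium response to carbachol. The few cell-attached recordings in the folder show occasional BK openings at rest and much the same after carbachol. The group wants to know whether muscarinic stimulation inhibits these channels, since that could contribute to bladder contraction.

I cannot call those recordings negative yet. There is hardly any resting activity to lose, and carbachol raises calcium, which opens BK channels and could cancel an inhibition. I need calcium to be high and steady before carbachol arrives. Ionomycin in a calcium-containing bath should give me openings to count and prevent a further rise.

Chelating calcium or emptying the stores is tempting, but the inhibitory pathway might need calcium, as cytosolic phospholipase A2 does. That concern is an inference, but it gives me a reason to keep calcium present.

My bath will contain (mM) 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose. The pipette gets 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES, with both at pH 7.4. I will seal at room temperature, hold the pipette at 0 mV and record baseline. Then I will add 1 µM ionomycin, wait for a stable plateau, and apply carbachol with ionomycin still present. I will try three to five minutes per period, extending until successive segments agree.

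For each period, NPo = Σ(j × t_j)/T, where t_j is the time with j channels open and T is total time. Fractional inhibition is 1 − NPo(carbachol plus ionomycin)/NPo(ionomycin).

Imaging must confirm that carbachol adds no calcium rise on the plateau. I also need carbachol-only cells for comparison and ionomycin-plus-vehicle cells for rundown. Membrane potential is unclamped, so I will watch unitary amplitude for voltage shifts. Separate cells will get atropine before carbachol, each compared with its own atropine-plus-ionomycin plateau.

The support for this approach is narrow, so those checks matter in bladder. A positive result would show inhibition under imposed high calcium, leaving its size during normal contraction unknown.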